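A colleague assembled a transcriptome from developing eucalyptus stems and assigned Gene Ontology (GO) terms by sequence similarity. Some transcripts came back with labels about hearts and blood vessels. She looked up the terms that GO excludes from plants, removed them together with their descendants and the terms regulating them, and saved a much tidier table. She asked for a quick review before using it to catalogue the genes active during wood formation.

Such labels arise because similarity searches copy annotations from animal homologs. They need attention, but her filter also removes real botany. Curators have used regulation of vasculature development for plant genes, although the process it regulates has been restricted to vertebrates. A wood catalogue needs that term.

I recommend returning to the unfiltered table and building a list of permitted terms upward. She should pool experimentally supported terms from all green plants, add terms constrained to plants alone, and include every ancestor, noting which term introduced it.

The constraints then serve as flags. For each conflict, she should read the underlying annotations, keep real plant processes, reject apparent predictions carrying manual evidence codes, and recompute the ancestors.

Any eucalyptus label outside the list should become the most specific permitted ancestor on each upward path. These replacements are hypotheses, so the original stays on record.

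Nobody has measured how common these conflicts are. She should count them in her release, justify each experimental annotation lost, and trace any animal terms that survive.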